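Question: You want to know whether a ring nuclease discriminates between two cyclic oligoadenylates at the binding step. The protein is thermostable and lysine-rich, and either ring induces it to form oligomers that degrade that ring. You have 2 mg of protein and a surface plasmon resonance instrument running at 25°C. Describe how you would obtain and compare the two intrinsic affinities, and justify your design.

Model answer: A kinetic fit converts the whole decline in signal into the rate of a single event. Such conversions run high whenever another activity produces the same change. Microbiologists who infer benzene breakdown from nitrite in dilute cultures overestimate it early on, because nitrite is also made, probably, at the expense of vitamins in the medium.

Here the other activity is probably cleavage by protomers immobilised near enough to assemble. Product release would pass for dissociation and raise each KD. The ring that is cut faster could be wrongly judged the poorer binder.

I would therefore avoid relying on a dense surface. In the one characterised case, this weakens apparent affinity about fiftyfold, and stacking adds no evident strength. I would amine-couple six twofold dilutions, from 1 µM to about 30 nM, and run both rings on each, alongside non-cleavable analogues whose stability I had confirmed by HPLC. Turnover should show as a native KD that drops with density while the analogue's holds steady. I would compare the two low-density plateaus, checking each against its analogue.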